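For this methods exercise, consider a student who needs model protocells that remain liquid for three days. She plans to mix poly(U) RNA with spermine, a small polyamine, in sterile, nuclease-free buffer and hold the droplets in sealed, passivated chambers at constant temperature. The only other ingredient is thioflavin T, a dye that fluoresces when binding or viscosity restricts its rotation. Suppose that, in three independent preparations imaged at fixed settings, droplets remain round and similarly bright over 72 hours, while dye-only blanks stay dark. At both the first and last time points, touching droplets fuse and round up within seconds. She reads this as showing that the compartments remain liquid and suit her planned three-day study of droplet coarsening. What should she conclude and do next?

The first thing to ask is whether droplets that had stopped being liquid could give these observations. Roundness alone would be weak evidence, since a droplet can gel and keep its shape. Steady thioflavin T brightness is also ambiguous, because the dye responds to binding as well as viscosity, and dye already held by RNA might report little change as its surroundings stiffened. The dark blanks show only that the signal depends on the mixture.

Her reading, however, also rests on fusion. Touching droplets merge and round up within seconds at 72 hours, which requires material to flow. Gelled droplets would stick together or stall as dumbbells. Some change in viscosity could go unnoticed, but she claims only that they remain liquid, and relaxation in seconds is very fast compared with coarsening over days.

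Might they harden between the first and last observations? They would then have to melt again in a sealed chamber at constant temperature, with no fuel or enzyme to drive such a cycle, so that is implausible. It is also known that poly(U) forms little stable structure at ordinary room temperatures, leaving no obvious route to a base-paired network.

Degradation is another candidate, since shorter RNA could keep droplets fluid while gradually dissolving them. Yet the buffer is sterile and nuclease-free, and droplets persist with similar brightness in all three preparations. Limited cleavage is not excluded, but nothing suggests enough to undermine her use of them. Sealing and passivation address evaporation and sticking to the walls. Finally, the dye might influence the droplets, but it is part of the formulation she tested and plans to use, so any such effect is already included in the result.

She can conclude with good confidence that these compartments remain liquid for 72 hours under her conditions, citing fusion as the decisive evidence. She should go ahead with the coarsening study as planned, using the same mixture and chambers and following droplet size and number over the three days.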